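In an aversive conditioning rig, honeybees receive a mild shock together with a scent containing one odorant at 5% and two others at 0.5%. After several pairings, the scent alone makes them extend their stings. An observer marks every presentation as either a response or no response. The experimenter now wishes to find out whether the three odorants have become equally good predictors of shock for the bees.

As a simple model, let the sting extend when m × s exceeds a threshold T, where m is memory strength and s is perceived intensity. Two memories then give different outcomes only when T/m(strong) < s ≤ T/m(weak). Training concentrations can lie above this window, where both produce a response.

It follows that you should lower s. Also test every odorant at 0.5% ÷ 10 = 0.05% and compare response proportions, having verified learning and discrimination at that level in other bees. The factor of ten is only a lightly tested guide, so pilot it and adjust until responses are neither universal nor absent.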